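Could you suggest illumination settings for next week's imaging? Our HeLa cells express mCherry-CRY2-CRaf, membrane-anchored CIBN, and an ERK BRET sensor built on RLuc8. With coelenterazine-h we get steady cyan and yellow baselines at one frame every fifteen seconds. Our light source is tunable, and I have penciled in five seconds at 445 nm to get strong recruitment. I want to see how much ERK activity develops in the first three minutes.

Change the stimulus to a single 100 ms pulse at 490 nm, with a band narrow enough to block light around 440 nm. CRY2 still responds there, despite being off its peak. Your planned exposure can temporarily suppress RLuc8/coelenterazine-h emission, especially in cyan, raising yellow/cyan for up to about two minutes. That would resemble ERK activation through much of your window.

Then set up the session in this order.

1. Find and focus cells by mCherry so that CRY2 stays inactive.
2. Begin around 55 µW/cm², and settle on the smallest dose, meaning irradiance times duration, that consistently sends mCherry to the membrane.
3. Deliver that pulse to cells containing the sensor and substrate but no CRY2. Their ratio should remain level. A dish left in darkness cannot test this.
4. Plot cyan and yellow individually. A sudden, recovering cyan dip is a warning, but true activation also lowers cyan, so let the CRY2-free cells decide.

Treat 490 nm as a practical starting point, since the best wavelength has not been established.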